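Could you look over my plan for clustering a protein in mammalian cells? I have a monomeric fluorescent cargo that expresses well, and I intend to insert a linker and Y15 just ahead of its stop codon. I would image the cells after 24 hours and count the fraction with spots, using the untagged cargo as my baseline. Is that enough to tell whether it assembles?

That plan could give you a negative for two different reasons. Y15 may assemble poorly at the extreme C-terminus, so build Y15, linker, cargo, or else cargo, linker, Y15, HA. This preference isn't established across cargos, so test both against your design at equal expression.

Also, spots apparently require a cargo that oligomerizes, which yours doesn't. Measure fluorescence anisotropy as well. A value well below the untagged baseline suggests clustering even in spotless cells. If it stays unchanged, revisit placement and expression. For visible granules, co-express a Y15-tagged tetramer as a scaffold.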